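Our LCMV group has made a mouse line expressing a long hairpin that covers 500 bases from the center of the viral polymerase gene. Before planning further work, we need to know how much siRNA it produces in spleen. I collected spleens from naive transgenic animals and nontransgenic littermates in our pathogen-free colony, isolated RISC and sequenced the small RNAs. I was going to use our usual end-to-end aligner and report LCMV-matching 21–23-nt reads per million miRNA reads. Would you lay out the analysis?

Your usual aligner and size window fit these samples. Extra handling is needed in LCMV-infected spleen, where viral 5′ ends give rise to plentiful, apparently Dicer-independent fragments with a non-templated G. These accompany RISC through purification and stretch from 20 nt into the siRNA range, so they must be identified by soft clipping and counted apart. Your animals are naive, and their only LCMV sequence is an internal stretch transcribed from a transgene. The source of those fragments is absent.

1. Trim the adapters and retain reads of 18–32 nt. Check that each library has the expected host miRNA peak near 22 nt.
2. Build a reference containing the mouse genome and the hairpin cassette, and run your end-to-end alignment. A stem read can match both arms of the inverted repeat, so retain multimappers and count each read once.
3. Assign stem reads as sense or antisense relative to the polymerase coding sequence, then plot their lengths separately. Dicer processing should give a peak near 22 nt in both orientations, although RISC loading can make the amounts unequal.
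4. Count every 21–23-nt read matching the stem, whatever its first base.
5. Calculate 1,000,000 × that count ÷ host miRNA reads for each mouse, and show the individual values.
6. Process the nontransgenic littermates identically. They should have almost no stem reads, so they will reveal background from mismapping or sample carryover.
7. View coverage along the stem to see whether many sequences contribute. For further support, tally 5′ positions modulo 22 in each orientation, making sure that one abundant read does not account for a favored register.

If the length peak is present and the littermates are clean, report the value as hairpin-derived siRNA abundance. If the lengths form a broad smear, report siRNA-sized reads and leave their origin open.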